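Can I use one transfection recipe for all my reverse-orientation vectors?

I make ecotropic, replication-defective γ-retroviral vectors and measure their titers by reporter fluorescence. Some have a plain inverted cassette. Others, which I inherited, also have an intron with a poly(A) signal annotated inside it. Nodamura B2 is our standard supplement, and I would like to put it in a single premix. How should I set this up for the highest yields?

The customary move is to give every inverted vector B2, but that assumes they all still make double-stranded RNA. Your plain vectors do, and B2 partly rescues them. If the inherited ones terminate the antisense transcript early, they avoid the problem, and B2 can push their titer down. Keep two recipes.

1. Verify the insert. You want a genome-sense intron placed 10–30 nucleotides past the inverted promoter's start site, containing an antisense poly(A) signal trimmed to spare the genomic transcript. It gets spliced away before packaging, so target cells express normally.

2. Inspect the backbone. Choose one with no splice sites bracketing the packaging signal, as these could divert splicing.

3. Drop B2 for every construct with the insert. This is the decision that matters most. Use just transfer, packaging and envelope DNA, and save the supplement for your plain cassettes.

4. Expect hardly any reporter in the producers, even from EF-1α. That is what early termination looks like.

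5. Titer using samples below 20% positive. TU/mL equals the positive fraction times cells seeded, divided by supernatant volume in mL. Compare brightness with an insert-free vector too, since a match indicates good splicing.

6. Make any supplement earn its place. Test each separately in a minimum of three paired preps, holding total DNA constant with empty plasmid. The B2 effect has only modest support, from an ecotropic system, and nobody has established its mechanism.

If yields disappoint without B2, revisit step 2. Should you move to VSV-G, also suspect that finished particles, now lacking the insert, are entering your producers and making double-stranded RNA again. Limiting endosomal acidification offers partial relief for lentiviral vectors, but you would need to test both that and B2 yourself for a VSV-G γ-retroviral prep.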